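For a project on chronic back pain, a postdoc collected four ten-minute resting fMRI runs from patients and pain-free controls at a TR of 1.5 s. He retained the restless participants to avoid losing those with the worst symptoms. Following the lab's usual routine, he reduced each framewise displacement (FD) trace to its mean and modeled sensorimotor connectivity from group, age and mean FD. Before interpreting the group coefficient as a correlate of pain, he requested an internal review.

The model accounts for how far people moved on average, which is only part of how they moved. Someone in pain may lie rigid and then reposition sharply, earning the same mean as a control who wobbles continuously. Spikiness, frequency content and persistence are reproducible dimensions of motion, and their effects could end up in the group coefficient. The analysis should be extended as follows.

1. Describe each run's FD distribution by its mean, median, standard deviation, skewness and log maximum, plus the shape and log scale of a gamma fit.
2. Apply a maximal overlap wavelet transform, whose level j covers 1/(2^(j+1)·TR) to 1/(2^j·TR) Hz. Record the fraction of variance at 0.01–0.08 Hz, here levels 3–5. Also record the log ratio of variance above 0.08 Hz (levels 1–2) to variance at 0.005–0.01 Hz (level 6).
3. Obtain Hurst indices from second differences, their wavelet equivalent, and the slope of log wavelet variance across levels. MATLAB's wfbmesti supplies all three.
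4. Average the twelve features over the four runs, standardize across people, and compute principal components. Check that random halves of the sample yield matching loadings.
5. Use about five component scores as covariates in place of mean FD. A component can matter even when it explains little variance.
6. Establish whether that was enough, which is the decisive check. Regress the scores out of connectivity and run partial least squares between the features and the residuals, assessing significance by permutation. Add components until no association is detectable. Support for five is preliminary, and this pipeline may require another number.
7. Compare patients with controls on each component and feature, and tabulate the pain effect under the original and expanded models.

An effect that persists can be called robust to the measured motion features, though breathing or global signal differences could still produce it. One that fades is not necessarily artifact, because adjustment can also remove real variance related to pain.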